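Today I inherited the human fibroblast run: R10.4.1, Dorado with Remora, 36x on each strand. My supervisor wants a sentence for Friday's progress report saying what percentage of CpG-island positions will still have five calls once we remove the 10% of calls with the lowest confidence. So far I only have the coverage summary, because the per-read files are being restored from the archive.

I'll write "roughly 90%, less ordinary coverage gaps." The coverage summary tempts me to say over 99%, but rejected calls bunch up at certain island positions, seemingly mostly unmethylated ones, and can strip them while the mean barely moves. My figure is thinly supported, so I'll label it provisional. When the files return, I'll apply one genome-wide cutoff, count island positions that go from five or more calls to fewer than five, and divide by all island positions. Anything already short of five gets reported separately.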